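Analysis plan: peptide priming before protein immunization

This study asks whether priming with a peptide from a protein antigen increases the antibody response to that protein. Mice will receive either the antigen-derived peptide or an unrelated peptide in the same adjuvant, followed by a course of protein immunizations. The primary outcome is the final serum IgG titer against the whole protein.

A concurrent group will be primed with adjuvant alone, because an unrelated peptide can itself reduce the later titer roughly threefold. This can happen without homology or any detectable response after priming, so a comparison of the two peptides could make ineffective priming appear useful. A buffer group will measure the adjuvant's effect. All groups will receive identical protein immunizations.

Group size for 80% power will be about 16s²/d², where s is the standard deviation of log10 titers and d is the log difference sought, with extra animals for multiple comparisons.

Let T, C and A denote mean log10 titers for test peptide, unrelated peptide and adjuvant alone. We will estimate T − C, T − A and A − C by ANOVA with Tukey intervals, reporting fold changes as 10^difference.

Enhancement requires T to exceed both A and C. If T is near A and C is lower, we will report control suppression. Wide intervals will be called inconclusive. Evidence on how often suppression occurs is thin, so no fixed correction will be applied.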